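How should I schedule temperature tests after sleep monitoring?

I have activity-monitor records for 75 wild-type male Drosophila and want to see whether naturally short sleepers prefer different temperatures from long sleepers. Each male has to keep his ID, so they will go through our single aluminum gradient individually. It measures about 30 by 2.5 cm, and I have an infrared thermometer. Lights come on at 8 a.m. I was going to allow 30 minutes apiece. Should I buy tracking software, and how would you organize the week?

**Best answer:** Skip the software and take one reading per male after three minutes. Half an hour is a convention from assays of groups. A fly on its own settles much sooner, and you would get nearly the same value at 10 or 20 minutes.

Your plan needs about 40 hours. Since preference warms through the light period, those long days would add variation unrelated to sleep. Short trials let everyone be tested at nearly the same hour.

1. Coat the walls and ceiling with Fluon. Set up 18–30°C and let it stabilize for about ten minutes, with steady lighting, a room near 25°C and 50–65% humidity.
2. Check your infrared thermometer against a contact probe, since bare metal and plastic lids distort its readings.
3. Validate the timing with spare flies, using about a dozen each at 3, 10 and 20 minutes. The supporting evidence is narrow, so small differences are possible. Go longer only if drift is important next to your expected effect. For scale, disrupted sleep shifts preference by roughly 1–2°C.
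4. Confirm that your setup shows warmer choices later in the day, cooler choices in flies kept in darkness, and similar individual choices on consecutive days.
5. Reserve 2–4 p.m. daily. Divide those 120 minutes by trial plus handling time to get your capacity, which is 24–30 flies with one to two minutes of handling. Your males need three or four afternoons, each with short and long sleepers interleaved.
6. Introduce one male and leave him undisturbed for three minutes. Measure the temperature where he sits and log it against his ID.
7. Retrieve him and recheck the gradient before the next.

Recheck the timing if you change runways or use sluggish flies, which may need longer or get stuck at the cold end. Tracking is worth buying if you later want to study movement itself.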